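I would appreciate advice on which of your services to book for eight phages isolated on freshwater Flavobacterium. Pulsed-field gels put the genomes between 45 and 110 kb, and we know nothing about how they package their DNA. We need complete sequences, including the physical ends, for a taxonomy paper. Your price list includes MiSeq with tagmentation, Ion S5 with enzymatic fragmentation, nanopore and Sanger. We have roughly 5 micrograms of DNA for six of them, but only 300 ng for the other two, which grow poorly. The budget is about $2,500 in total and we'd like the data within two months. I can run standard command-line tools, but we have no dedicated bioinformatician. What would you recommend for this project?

I'd book Ion S5 with enzymatic fragmentation for all eight, followed by Sanger confirmation. Its adapter ligation can capture physical ends, whereas tagmentation loses them.

1. Submit about 100 ng per phage for one barcoded run, aiming for 200x coverage. Measure the DNA by Qubit.
2. Assemble about 100x with SPAdes in Ion Torrent mode, then run PhageTerm on all reads to predict ends and packaging. Headful packagers may have no fixed ends to report.
3. Confirm both predicted ends by Sanger on genomic DNA, with outward primers about 200 bases away, reading well past each prediction. Ion Torrent libraries can miss terminal bases, so even a sharp read-start peak may lie roughly 75 bases inside a terminal repeat's true end. Until confirmed, treat positions as approximate and repeat lengths as likely minimums. Allow 0.5 to 1 microgram per reaction.
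4. Check suspicious frameshifts by PCR and Sanger, because Ion Torrent miscounts homopolymers, which are common in AT-rich genomes.

Start pooling plate lysates of the two poor growers now, as direct Sanger will need more DNA. Avoid whole-genome amplification, which erases end information.

Add nanopore with ligation barcoding if assemblies break or long repeats remain unresolved. If a library fails, suspect modified bases and try PCR-free nanopore. MiSeq is useful for polishing if indels prove numerous.

Your budget looks plausible, subject to a quote, and I'd reserve a third for follow-up. Aim for assemblies by week four to leave a month for finishing.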